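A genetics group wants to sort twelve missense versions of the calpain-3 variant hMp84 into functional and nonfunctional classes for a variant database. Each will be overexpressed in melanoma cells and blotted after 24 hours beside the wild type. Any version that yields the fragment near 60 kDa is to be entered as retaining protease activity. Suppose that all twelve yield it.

Question 1. Does this show that all twelve are functional?

It does not. In melanoma cells, catalytically dead hMp84 gives much the same fragments as the wild type, probably because other proteases cut it. The proposed rule would pass a completely inactive enzyme and put false assignments in the database.

Question 2. What comparison does the panel need?

It needs sequence-verified C42S hMp84, which lacks activity but retains its cleavage sites. Transfect it into the same line in parallel with empty vector, wild type and the test constructs. Collect attached and floating cells separately and keep both, because the wild type detaches cells. Include wild type and C42S on every gel, check loading, and compare the 84 kDa band and fragments. Only bands absent from C42S qualify as activity-dependent, whether they arise directly or through cell death.

Question 3. What should the group submit?

They should expect C42S to yield the 60 kDa fragment too. They should then drop that band as their criterion and list the twelve as unclassified by this blot.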